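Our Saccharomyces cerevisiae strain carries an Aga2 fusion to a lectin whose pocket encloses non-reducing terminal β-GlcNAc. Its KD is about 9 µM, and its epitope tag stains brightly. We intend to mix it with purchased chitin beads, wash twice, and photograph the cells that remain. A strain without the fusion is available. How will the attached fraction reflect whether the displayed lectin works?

Partially digest the beads with chitinase first, keeping an untreated portion. The reason follows from how a cell survives washing.

Let A be the contact area, σ the density of reachable ends, and p the probability that an end is bound. The mean number of bonds is roughly n = Aσp. Better display or affinity raises p, but n cannot exceed Aσ. If retention takes several bonds and Aσ is below that number, even active cells wash off. Total chain counts do not give σ, because ends may be buried.

Internal cuts raise σ. As an unvalidated first attempt, apply 0.1–1 mg/mL mixed endo- and exochitinases at pH 6 and 25 °C for 15, 60 and 240 minutes. Released sugars lower p, so rinse thoroughly. Measure attached/(attached + free) for both strains on cut and uncut beads, and take the lightest digestion giving clear separation with intact beads.

This mechanism is inferred from a single lectin and bead source. The uncut portion tests whether the benefit holds for yours.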